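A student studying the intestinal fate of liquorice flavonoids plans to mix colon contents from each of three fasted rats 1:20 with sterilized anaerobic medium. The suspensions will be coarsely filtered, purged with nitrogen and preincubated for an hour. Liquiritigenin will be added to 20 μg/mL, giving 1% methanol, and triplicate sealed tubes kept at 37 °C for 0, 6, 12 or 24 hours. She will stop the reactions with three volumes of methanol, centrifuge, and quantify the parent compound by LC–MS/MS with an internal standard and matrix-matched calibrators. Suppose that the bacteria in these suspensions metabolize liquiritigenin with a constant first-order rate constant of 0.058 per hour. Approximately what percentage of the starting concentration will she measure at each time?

Let's follow the liquiritigenin from the moment it enters the tube. At 20 μg/mL, we have about 80 μM, which should stay dissolved in warm medium with 1% methanol. It isn't volatile, and the bacteria's share of its loss is given: 0.058 per hour, or a half-life of about 12 hours.

Could it also disappear without the bacteria, so that we credit them with too much? Phenolics can oxidize, but this one has no easily oxidized catechol group, and we have purged and sealed the tubes. As a flavanone, it can also open to its chalcone, isoliquiritigenin, but that is favoured by alkali or strong heating and should be limited in a near-neutral or mildly acidic culture at 37 °C. To pull our 24-hour reading from 25% to 20%, we would need an extra loss of about 0.009 per hour, equivalent to losing a fifth of the compound daily in sterile medium. A few percent is more plausible, and that would move our reading by only about one point. A sterile-medium tube would document this, but we have no reason to change the prediction.

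Next we quench and spin, so could we leave parent compound in the pellet? Some will bind to cells and debris during incubation, but three volumes of methanol gives us 75% solvent, which stops metabolism and should release most of it. Any constant fractional loss cancels against time zero, as does the fourfold dilution. We then have at least about 1.2 μg/mL in the supernatant, which is easy to measure, and the internal standard and matrix-matched calibrators handle ion suppression.

So we can use 100 × exp(−0.058t), with t in hours. She should measure about 100% at 0 hours, 71% at 6 hours, 50% at 12 hours and 25% at 24 hours, corresponding to roughly 20, 14, 10 and 5 μg/mL in the incubations.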